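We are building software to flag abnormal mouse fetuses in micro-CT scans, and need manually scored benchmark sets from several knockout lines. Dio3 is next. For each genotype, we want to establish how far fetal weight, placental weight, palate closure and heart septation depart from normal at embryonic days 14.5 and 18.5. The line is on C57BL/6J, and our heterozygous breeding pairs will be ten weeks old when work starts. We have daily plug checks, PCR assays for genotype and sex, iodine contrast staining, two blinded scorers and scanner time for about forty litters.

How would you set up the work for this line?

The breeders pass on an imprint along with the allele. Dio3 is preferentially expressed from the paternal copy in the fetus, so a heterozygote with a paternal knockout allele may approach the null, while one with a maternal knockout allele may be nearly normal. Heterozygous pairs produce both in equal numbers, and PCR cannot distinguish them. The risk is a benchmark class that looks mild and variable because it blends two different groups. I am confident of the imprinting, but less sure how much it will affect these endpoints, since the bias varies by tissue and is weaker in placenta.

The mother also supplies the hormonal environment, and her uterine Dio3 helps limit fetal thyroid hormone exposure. What would a littermate comparison show if that environment shifted every fetus together? It would show nothing, because the shift would be subtracted along with the control. You want the distance from normal, which includes any such shared effect. A heterozygous mother, or mutant neighbors, might leave even wild-type fetuses unusually small or late in closing the palate and septum. I cannot tell whether they do, so the design needs a reference from outside those pregnancies.

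For each collection age, set up six matings between wild types from your own colony, matched in age and parity and run at the same time as eight intercrosses. Give the other six litters equally to the two reciprocal crosses, accepting that they will reveal only large parental-origin effects. Define normal from the wholly wild-type litters, and score wild-type littermates blind as separate groups. Differences within litters then estimate the fetal genotype effect, while differences between the wild-type groups, with dams as replicates, estimate what the litter shares.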